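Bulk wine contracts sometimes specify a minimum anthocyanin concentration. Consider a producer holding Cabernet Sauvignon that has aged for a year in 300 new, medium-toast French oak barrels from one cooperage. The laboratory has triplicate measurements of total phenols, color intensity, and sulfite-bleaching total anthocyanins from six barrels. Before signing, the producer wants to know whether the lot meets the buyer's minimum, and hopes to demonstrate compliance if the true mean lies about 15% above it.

The decision depends on how precisely the lot mean is known. Phenols and color intensity typically have a between-barrel coefficient of variation (CV) near 3%, so a few barrels suffice. For sulfite-bleaching total anthocyanins, the CV can be 30–50%. The assay subtracts scaled sulfite-resistant color from total pigment color in acid. When about half the pigment is polymerized, the small remainder magnifies changes in either reading. Neither uniform color nor a shared cooperage guarantees agreement.

First, calculate each measure's CV by dividing the standard deviation of the barrel means by their average. Six barrels give only a rough estimate. A starting value for this anthocyanin assay is 37%, though it has a narrow basis and does not cover used barrels or other toasts.

Second, separate out assay noise. With m replicates, observed CV² = barrel CV² + assay CV²/m. Removing 16% assay noise from triplicate means lowers 37% only to 36%, so further replicates achieve little.

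Third, find the required count. For a 95% interval of ±d percent, solve n = (t × CV/d)² with n − 1 degrees of freedom, rounding up. At 37%, six barrels give ±39%, and ±15% takes about 26. Detecting a difference from a fixed contract limit, with 80% power at 5% significance, requires n = (2.8 × CV/d)², or about 48 barrels for a 15% margin.

Fourth, before sampling so many or dropping the specification, pilot liquid chromatography (HPLC) or the pH-differential assay. These can give CVs of 3–10%, which would reduce the count to a handful. The evidence is limited and the cause unknown, so compare assays on the same barrel samples, and agree with the buyer which one governs. If sampling remains too costly, accept a wider interval or negotiate a color intensity specification.

Finally, recalculate the CV from all sampled barrels and report the achieved interval. Claim compliance only if its lower end exceeds the minimum.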